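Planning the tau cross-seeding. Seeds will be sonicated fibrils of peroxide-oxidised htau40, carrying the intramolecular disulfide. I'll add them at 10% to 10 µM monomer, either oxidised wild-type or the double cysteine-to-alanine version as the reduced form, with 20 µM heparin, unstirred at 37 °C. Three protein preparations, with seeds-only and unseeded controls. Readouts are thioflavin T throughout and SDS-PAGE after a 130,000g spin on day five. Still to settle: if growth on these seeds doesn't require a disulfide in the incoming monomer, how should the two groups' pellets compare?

Seeded growth and pelleting assays work best when the monomer matches the template, nucleates slowly by itself and forms fibrils large enough to sediment. Full-length tau generally suits the last two requirements, so the first thing I'd examine is your sequence mismatch.

Tau fibrils stack in register, so alanines at 291 and 322 would have to sit against the seed's cysteines. If that were very unfavourable, a substitution barrier could masquerade as a need for the disulfide. However, alanine is smaller, uncharged and compatible with beta structure, and cysteine-free tau readily forms fibrils with heparin. To leave the pellet nearly empty after five days, two conservative changes would have to almost abolish elongation. A modest slowing is much more plausible. Failure to adopt a fold held together by the disulfide would be the very dependence you're testing. Wild-type with DTT would be a worse comparator, because the reductant could also attack the seeds.

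The other possibility is that the mutant nucleates by itself, filling the pellet without using the seeds. Five days with heparin could allow some of this, but unstirred full-length tau at 10 µM nucleates slowly. Your unseeded controls measure it directly, and the thioflavin traces will show whether seeded growth starts well ahead of it.

If the incoming monomer needs no disulfide, both groups should give substantial, broadly comparable pellets, with depleted supernatants and clearly more sedimented tau than their controls. The seeds alone account for at most about 9% of total tau, or 1 µM out of 11. Rates and final solubilities needn't be identical, so compare pelleted fractions on the gel, as thioflavin brightness can differ between fibrils. A mutant pellet that stays near the seeds-only level while oxidised wild-type sediments well would point to a disulfide-dependent barrier.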